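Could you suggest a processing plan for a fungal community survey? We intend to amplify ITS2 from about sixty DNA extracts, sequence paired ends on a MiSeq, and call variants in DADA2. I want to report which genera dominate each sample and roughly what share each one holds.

Most people would first try filtering untruncated reads, because ITS2 length varies. That can erase a dominant genus. In mock communities and ant fungus gardens, Trichoderma reads lose quality midway, so almost no pairs survive filtering and merging. Window trimming lets about four fifths merge.

The bias's reach in other communities is unsettled, but start the same way. Run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on all raw reads, then remove primers, filter, denoise and merge. Compare a few poorly retained samples with their untrimmed versions for recovered genera and lost long variants. Rank your genera after trimming.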